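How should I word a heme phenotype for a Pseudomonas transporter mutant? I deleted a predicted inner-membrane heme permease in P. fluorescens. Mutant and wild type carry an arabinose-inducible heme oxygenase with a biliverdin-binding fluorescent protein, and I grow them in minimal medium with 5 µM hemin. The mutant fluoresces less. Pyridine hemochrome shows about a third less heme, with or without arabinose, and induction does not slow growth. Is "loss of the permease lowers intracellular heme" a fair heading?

For now, you can write "the mutant has less heme than wild type when both carry the sensor." The deletion by itself could lower heme, leave it unchanged or raise it.

Leaving out arabinose does not remove the sensor. The promoter can leak, and a small amount of a heme-degrading enzyme may affect a transport mutant differently from wild type. Your hemochrome result shows that the fluorescence reflects those cells, but cannot show what they would contain without the construct. Normal growth does not settle that either. A deficit can pass all your checks and still turn into a surplus with empty vector.

Here is how to earn the broader heading.

1. Put the empty vector into both backgrounds. This is the control that matters most.
2. Grow these alongside your induced and uninduced sensor strains, using the same medium batch, 5 µM hemin and one harvest time. Start several biological replicates of each.
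3. Wash the pellets and measure heme chemically, normalized to biomass.
4. Work out R = mutant heme/wild-type heme for all three conditions. The empty-vector R determines your heading.
5. For each sensor condition, calculate I = log(R with sensor) − log(R with empty vector), with a confidence interval from the replicates. If I clearly differs from zero, the phenotype depends on the construct. Matching ratios with and without arabinose cannot rule this out.
6. Look for tagged oxygenase on a blot of uninduced cells.
7. Test the empty-vector pair by porphyrin fluorescence too, since it and hemochrome can point in opposite directions. Subtract an unheated blank so that existing protoporphyrin is not counted as heme. Report any remaining disagreement as unresolved.

How often reversal happens is unknown, and leakage is a plausible but unproven explanation. No correction factor can rescue the existing numbers, although the sensor remains useful for finding candidates.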